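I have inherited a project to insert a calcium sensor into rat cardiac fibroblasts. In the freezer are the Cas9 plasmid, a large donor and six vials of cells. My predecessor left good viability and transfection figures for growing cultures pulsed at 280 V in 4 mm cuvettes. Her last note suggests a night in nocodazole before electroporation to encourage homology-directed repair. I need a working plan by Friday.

Before anything else, I must find a lower voltage for the arrested cells. Her 280 V suited growing cultures, but overnight nocodazole can make a comfortable pulse lethal to most fibroblasts. Losing microtubules might explain that, although the cause is untested. Mouse cells need a drop of about a sixth, from 300 to 250 V, so my first guess is 235 V.

I will add 0.7 µg/ml nocodazole 15 hours before harvest. Running to 18 hours costs survival, and stopping at 12 can leave fewer cells after selection. Each cuvette gets two million cells in 250 µl Opti-MEM with 20 µg plasmid. I will use ethanol-washed DNA at about 2 µg/µl, since clean, concentrated preparations help cells survive large plasmids.

I will try 210, 235 and 280 V, with two 10 ms square pulses 10 seconds apart. Next day, survival is each live count divided by that of an equally seeded, arrested, unpulsed sample. The setting with the most live transfected cells wins.

Is the arrest even worthwhile? It offers only a small knock-in gain, while drug in the cuvette may give about four times the apparent rate without drug. I will therefore also pulse untreated cells on her program with 7 µl of 2.5 mg/ml stock in 250 µl total. That makes 70 µg/ml, intentionally a hundred times the culture dose, and about 3% DMSO. They go into drug-free medium, which I will change after 15–18 hours.

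These settings come from a single mouse reporter line, and other groups report mixed results. My rat cells may differ, so a matched DMSO cuvette goes alongside before I thaw more vials. Around day ten I will score editing, then amplify and sequence both junctions, because antibiotic resistance can persist without correct insertion.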